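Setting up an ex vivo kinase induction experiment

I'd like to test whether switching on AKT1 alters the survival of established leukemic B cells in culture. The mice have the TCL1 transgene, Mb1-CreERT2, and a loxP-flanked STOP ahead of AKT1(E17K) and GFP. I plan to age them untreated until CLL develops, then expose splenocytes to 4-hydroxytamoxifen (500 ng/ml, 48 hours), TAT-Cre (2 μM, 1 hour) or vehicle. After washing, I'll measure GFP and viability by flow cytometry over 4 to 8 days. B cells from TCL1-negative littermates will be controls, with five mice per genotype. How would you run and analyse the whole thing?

I would run it as planned, splitting each spleen across the treatments and comparing survival within each mouse.

1. At harvest, record viability and GFP in CD19+CD5+ leukemic cells and in littermate B cells.
2. Plate equal numbers under identical conditions, with vehicle matched to each treatment's solvent and timing.
3. After washing, measure GFP, annexin V, a viability dye and bead-based absolute counts on days 0, 2, 4, 6 and 8. Confirm induction by phospho-AKT staining.
4. Treat Cre-expressing CLL cells lacking the AKT1 allele in parallel, to measure the effects of the treatments themselves.
5. Express live B cell counts relative to matched vehicle and follow the GFP-positive fraction. Analyse log counts with a mixed model of treatment, genotype and time, using the mouse as the replicate.

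CreERT2 can leak during months of ageing, but it would spoil this experiment only if a substantial share of the leukemia had already recombined. Because deleting the STOP also switches on GFP, your starting and vehicle samples show this directly. A few percent of positive cells will barely affect the comparison, and a largely positive donor is easily recognized and replaced.

Absolute counts matter because dying cells lose GFP and disintegrate. Once induction plateaus, enrichment of GFP-positive cells with better live recovery indicates a benefit, while depletion with more annexin staining indicates death. Agreement between the two induction methods strengthens the result, and the littermates show whether it is specific to leukemic cells.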